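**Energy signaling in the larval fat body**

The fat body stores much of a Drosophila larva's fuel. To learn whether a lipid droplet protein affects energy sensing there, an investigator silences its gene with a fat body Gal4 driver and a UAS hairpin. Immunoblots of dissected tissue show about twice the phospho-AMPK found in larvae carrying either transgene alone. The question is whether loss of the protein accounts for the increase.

These larvae differ from their controls in two ways: they have less of the protein, and they are producing a hairpin. In adult neurons, hairpin expression alone can lift head phospho-AMPK some two- to threefold. That observation rests on limited evidence and is untested in fat body, so the investigator should measure it here.

The essential addition is the same driver crossed to a hairpin without a fly target, such as one against luciferase, ideally sharing the experimental line's vector, hairpin type, landing site and background. Two or three driven hairpins against genes unconnected to AMPK reveal variation between lines. All genotypes, including the single-transgene controls, are grown together and blotted side by side for phospho-AMPK, total AMPK and a loading control. The normalized signals give two ratios:

Hairpin effect = luciferase hairpin / driver alone

Gene effect = knockdown / luciferase hairpin

The second is tested directly and given a confidence interval. Only a rise clearly beyond the control hairpins points to the protein, and tissue-specific CRISPR can then confirm it.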